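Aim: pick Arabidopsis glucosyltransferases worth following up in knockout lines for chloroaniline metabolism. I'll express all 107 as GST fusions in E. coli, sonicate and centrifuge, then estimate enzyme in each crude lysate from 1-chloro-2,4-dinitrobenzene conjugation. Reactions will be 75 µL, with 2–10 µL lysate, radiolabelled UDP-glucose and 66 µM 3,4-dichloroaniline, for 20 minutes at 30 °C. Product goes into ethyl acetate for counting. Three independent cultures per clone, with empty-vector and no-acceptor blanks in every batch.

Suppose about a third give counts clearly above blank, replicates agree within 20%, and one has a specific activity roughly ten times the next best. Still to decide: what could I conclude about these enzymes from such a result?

The labelled glucoside partitions into ethyl acetate while UDP-glucose stays in the water, so counts above both blanks indicate chloroaniline-dependent transfer by the expressed enzyme. Each fusion carries one GST, so its conjugating activity gives an approximate correction for differences in expression.

The tag could alter folding or substrate access, but GST folds as a separate domain, and plant glucosyltransferases generally work well as fusions. Every clone carries the same tag on a similar fold. It would take a roughly tenfold differential effect to displace the leader, and even that would not erase its activity, so the tag does not change my choice.

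I could conclude that about 35 enzymes glucosylate 3,4-dichloroaniline in vitro, and that one is clearly the most active at 66 µM, by a margin far beyond the 20% scatter. Closely spaced enzymes cannot be ranked, and negatives simply showed no activity under these conditions. The leader is my first choice for knockout lines, which will test how much it contributes in the plant.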